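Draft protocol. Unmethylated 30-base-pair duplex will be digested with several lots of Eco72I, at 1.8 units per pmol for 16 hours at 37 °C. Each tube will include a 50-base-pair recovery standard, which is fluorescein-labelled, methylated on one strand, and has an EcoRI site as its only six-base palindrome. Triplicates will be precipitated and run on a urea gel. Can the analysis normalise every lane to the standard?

Comments. The reference is assumed to be inert, and things disabled by a small change often aren't. An overexpressed adrenergic receptor with an "uncoupling" mutation still signals, probably because abundance and amplification magnify what function remains. Similarly, this digest cuts roughly half of Eco72I sites methylated on either strand alone, which would shrink a standard and inflate every ratio.

That requires a site to cut. Eco72I recognises a different six-base palindrome from EcoRI, so this standard has none, and its survival owes nothing to methylation. Proceed as drafted.

1. Add equal amounts of standard to all tubes.
2. Digest, precipitate and run the samples.
3. Divide each substrate band by its lane's standard, and average the triplicates.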